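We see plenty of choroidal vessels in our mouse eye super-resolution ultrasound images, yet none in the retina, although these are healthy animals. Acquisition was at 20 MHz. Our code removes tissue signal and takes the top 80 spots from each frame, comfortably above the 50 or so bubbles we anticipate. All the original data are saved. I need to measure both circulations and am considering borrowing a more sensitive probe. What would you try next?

Rerun your saved data with the 80-spot ceiling switched off, leaving all other settings alone. Even a ceiling above your anticipated count can wipe out the retina, probably because bright artifacts take places ahead of weak bubbles. If continuous vessels emerge more clearly than the scatter in the vitreous, your probe already recorded them.

That rerun will also contain spurious points, so use it only for diagnosis. To obtain measurements, correct motion, strengthen clutter filtering, and subtract one standard deviation of vitreous intensity before localizing without the ceiling. Check that hardly any tracks remain in the vitreous.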